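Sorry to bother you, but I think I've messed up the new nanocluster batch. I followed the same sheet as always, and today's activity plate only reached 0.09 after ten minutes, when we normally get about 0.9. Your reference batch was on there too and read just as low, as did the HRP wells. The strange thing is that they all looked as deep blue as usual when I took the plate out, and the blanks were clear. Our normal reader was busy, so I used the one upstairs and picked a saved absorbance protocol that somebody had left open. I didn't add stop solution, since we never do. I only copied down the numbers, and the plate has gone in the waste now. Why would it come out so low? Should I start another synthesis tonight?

Please don't start another synthesis. The wells were deep blue and both controls read low too, so your batch is very likely fine. The saved protocol probably used the wrong wavelength, perhaps 450 nm for stopped, yellow TMB, whereas yours needs 652 nm.

1. Open that protocol or the run history upstairs and check the wavelength. Look for reference subtraction too, since 620 or 650 nm would cancel much of your signal.
2. Tomorrow, run a few fresh wells of both batches, HRP and blanks at 652 nm with no reference, on both readers if possible.
3. If only the upstairs reader is still low, check its filter and plate settings.

Today's numbers can't be reliably converted, but you've only lost a plate. Save your own named protocol for next time.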